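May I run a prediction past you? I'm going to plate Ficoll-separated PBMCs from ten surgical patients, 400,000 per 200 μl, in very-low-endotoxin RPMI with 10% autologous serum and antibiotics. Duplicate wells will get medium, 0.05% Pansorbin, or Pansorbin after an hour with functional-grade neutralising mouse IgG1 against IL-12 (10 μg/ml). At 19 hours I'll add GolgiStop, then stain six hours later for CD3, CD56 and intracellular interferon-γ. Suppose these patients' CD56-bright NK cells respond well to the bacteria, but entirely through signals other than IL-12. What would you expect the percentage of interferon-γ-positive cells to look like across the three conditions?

If this experiment misled you, the likeliest route would be the antibody lowering the response for a reason unrelated to IL-12, which your three conditions could not distinguish from neutralisation. Pansorbin is coated in protein A, so added antibody might bind the particles and alter their uptake, or engage Fc receptors on monocytes and NK cells. But mouse IgG1 binds protein A weakly at culture pH, and 10% autologous serum supplies roughly 1 mg/ml of human IgG, about a hundred times your antibody concentration. Human IgG will dominate both the bacterial coating and Fc receptor occupancy in all stimulated wells. CD56-bright cells also carry little CD16, so an appreciable effect by this route is unlikely.

The antibody preparation could also bring in azide or endotoxin, suppressing or boosting the response over 25 hours. Functional-grade material is made to be azide-free and low in endotoxin, however, and any remaining trace should be minor beside the stimulus from whole bacteria.

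Under your supposition, I would expect few interferon-γ-positive CD3-negative, CD56-bright cells in medium, roughly 0 to 2%, a clear rise with Pansorbin, and essentially the same raised percentage with Pansorbin plus anti-IL-12. The height of the response will vary among patients, but within each patient the two stimulated conditions should be close, with no consistent fall caused by the antibody.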